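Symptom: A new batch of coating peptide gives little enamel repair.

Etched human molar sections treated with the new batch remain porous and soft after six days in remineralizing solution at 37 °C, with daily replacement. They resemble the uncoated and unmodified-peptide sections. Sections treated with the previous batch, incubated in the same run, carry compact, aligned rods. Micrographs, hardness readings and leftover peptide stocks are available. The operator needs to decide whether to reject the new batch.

Coated and uncoated sections end up alike either because the coating does little or because the solution deposits mineral regardless of the surface. The latter can happen in strongly supersaturated buffers, probably through spontaneous precipitation. It leaves disordered material on every group, including those with a good coating, and calls for a retest of about six days in artificial saliva or another slowly depositing medium.

In this run, the previous batch grew aligned rods. The solution and duration therefore allowed a working coating to show its effect. Keep both, and investigate the new batch in the usual way.

1. Verify the difference in cross-section. Look for crystals continuous with the enamel in several sections from each batch.

2. Quantify the shortfall. For each group, divide the hardness gained over etched enamel by the difference between sound and etched hardness. A value near zero means essentially no repair.

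3. Review the preparation records. Check labels, storage, stock pH, coating time and rinsing. Correct the concentration for net peptide content, since water and counterions contribute to the powder's weight.

4. Compare the batches by HPLC and mass spectrometry. Look for impurities, degradation or missing phosphate groups.

5. Compare adsorption. Expose equal amounts of hydroxyapatite powder to each peptide solution, spin down the powder, and measure how much peptide remains dissolved.

6. If you find a handling error, correct it and recoat fresh sections. Include the previous batch and both negative controls, change the solution daily, and examine them on days three and six.

Reject the new batch if it fails the identity or purity checks, or if a correctly prepared stock gives control-level recovery while the previous batch works. Send the supplier the analytical traces and hardness comparison with your request for a replacement.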